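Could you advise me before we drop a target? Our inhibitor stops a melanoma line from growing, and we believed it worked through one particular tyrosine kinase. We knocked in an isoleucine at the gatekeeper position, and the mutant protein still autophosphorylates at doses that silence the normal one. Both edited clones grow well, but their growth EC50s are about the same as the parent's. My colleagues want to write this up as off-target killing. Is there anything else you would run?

Keep the target until you have measured the mutant's activity and tested for a backup kinase. A gatekeeper change can halve activity while another kinase apparently sustains growth. If your drug hits both, greater dependence on the backup can cancel the resistance.

Autophosphorylation can survive when substrate phosphorylation fails, so assay a separate substrate without drug and normalize to enzyme amount. If isoleucine weakens the kinase, try other residues and take the resistant one nearest normal activity.

Next, test your drug against paralogs and coexpressed pathway members, especially those with small gatekeepers. Repeat the curves on the parent and both clones, adding a selective inhibitor of the suspected backup, a second target inhibitor that spares it and that the mutant enzyme resists, and an unrelated drug.

Average log[EC50(clone)/EC50(parent)] across independent runs, with intervals tight enough to distinguish a 1.5-fold change. Hypersensitivity to the backup inhibitor, but to neither of the other additions, suggests compensation. This explanation rests on little evidence, so see whether restoring full kinase activity removes the hypersensitivity. Even then, you would have a confounded comparison and an unproven target.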